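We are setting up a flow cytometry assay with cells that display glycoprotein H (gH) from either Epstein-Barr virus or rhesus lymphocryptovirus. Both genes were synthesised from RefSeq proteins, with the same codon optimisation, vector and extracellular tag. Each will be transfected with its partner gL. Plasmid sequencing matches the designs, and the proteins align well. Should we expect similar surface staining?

Follow the information from its source. Viral DNA is read, the reads are assembled, the assembly is translated, and that translation becomes a synthetic gene. Plasmid sequencing tests only the last step, so any earlier error passes unnoticed.

Which errors would also escape annotation? A lasting frameshift usually wrecks the predicted protein and attracts attention. Nearby insertions totalling three bases, however, restore the frame, adding one residue and altering a few others. Five changes in 700 leave 695/700, or over 99%, identity. Yet surface display requires folding, which can depend on one residue. Matched constructs and high identity therefore cannot predict equal staining from an unchecked reference.

RefSeq rhesus lymphocryptovirus gH has just such a discrepancy near codon 614. It removes a cysteine, introduces a proline and severely impairs expression, so expect weaker staining. Assembly error is the probable origin, while a lost disulfide remains an untested explanation.

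The remedy must bypass the original assembly.

1. Identify the submission that RefSeq copied, and exclude it as confirmation.
2. Obtain an independent sequence, preferably from the same strain, or sequence source DNA.
3. Align both translations with several homologues and inspect every difference.
4. Examine the native DNA wherever mismatches adjoin a gap, a conserved cysteine disappears or a proline appears.
5. Rebuild with the version supported by independent reads and conservation, which here is the resequenced one.
6. Stain cells expressing the old, corrected and Epstein-Barr constructs in parallel, each with gL, keeping the detector settings identical and the signals on scale.

If changing that segment alone restores staining, it explains the deficit. Otherwise, examine transfection, gL expression and real differences in trafficking. The evidence covers one gene and supplies no fold change, so measure the effect yourself, without assuming that correction will make the species equal.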